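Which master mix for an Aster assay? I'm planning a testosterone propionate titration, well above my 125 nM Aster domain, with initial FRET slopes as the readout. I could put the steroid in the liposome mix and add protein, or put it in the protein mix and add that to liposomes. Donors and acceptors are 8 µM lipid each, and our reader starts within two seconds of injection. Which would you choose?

Best answer. People usually fret about missing the start of the reaction, but a two-second dead time is fine for transfer that takes minutes.

The bigger issue is that you have a hydrophobic compound and two things that can hold it. Whichever it meets alone gets more than its eventual share. If that is the protein, you may spend the opening part of the run watching the compound move house.

With steroid in the protein mix, Aster traces are S-shaped: almost flat, then steep, with a longer wait at higher doses. The steroid probably shifts into the bilayers and frees the domain, although that uptake is inferred. Your initial slopes would suggest near-total inhibition, and you might mistake the wait for proof of slow dissociation.

So put it in the liposome mix. Wait two minutes, add protein, and transfer should start almost at once. Read every ten seconds for at least ten minutes and inspect the curves, lengthening the wait if any lag survives. Subtract the matching protein-free slope from each initial slope, then calculate 1 − v(compound)/v(vehicle). Don't force your dose curve to reach 100%, because even a large excess inhibits only partly, whichever mix it goes in.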